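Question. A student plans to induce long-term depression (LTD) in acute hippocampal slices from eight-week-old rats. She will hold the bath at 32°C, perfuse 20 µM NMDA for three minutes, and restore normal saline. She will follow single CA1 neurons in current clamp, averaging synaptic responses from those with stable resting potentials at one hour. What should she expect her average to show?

Model answer. Her exposure has a definite start but only a gradual finish, and it provokes a response with positive feedback. Under those conditions, a dwindling amount of drug may hold some cells in the activated state.

Here the feedback would probably come from depolarization relieving magnesium block, allowing uncleared NMDA to drive further depolarization. Her average should show depression, but her stability criterion would silently remove any cells that became stuck. She might then attribute to all CA1 neurons the behaviour of a resistant subset.

In slices from young adult mice, this same dose followed only by washout irreversibly depolarizes some neurons. For rats that is a suspicion, which she should test by counting every cell that fails to repolarize. The mouse remedy is an immediate five-minute chase with 100 µM APV, an NMDA receptor antagonist, with 1.3 mM magnesium and 1 mM ascorbate in the saline throughout. It leaves LTD inducible. She should pilot washout and chase side by side in that saline, and adopt the chase if it improves recovery while retaining depression.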